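A blot for biotin shows nothing at about 35 kDa, where the tagging enzyme AirID runs, even when the enzyme is active. Such enzymes are often checked by whether they tag themselves, but that takes accessible lysines as well as catalysis, and unfused AirID possibly lacks them.

In BioID, a related enzyme is fused to one protein to tag its neighbours. Some real neighbours barely register, because they accept biotin poorly, again possibly through a shortage of exposed lysines. They stay faint even when they carry the enzyme themselves.

Each signal has two conditions, and the experimenter is interested in only one. A blank does not reveal which went unmet.

**Exercise**

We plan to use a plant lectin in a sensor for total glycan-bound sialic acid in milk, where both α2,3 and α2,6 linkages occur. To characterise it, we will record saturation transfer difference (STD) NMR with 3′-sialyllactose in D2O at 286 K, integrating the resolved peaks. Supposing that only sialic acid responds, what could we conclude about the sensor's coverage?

**Solution**

Any claim of broad coverage would rest on a blank, that of galactose, and this signal also has two conditions. Contact with the lectin corresponds to catalysis or proximity. A resolved, nonexchangeable proton near the protein corresponds to a site that can accept biotin. Galactose held through O4 and C6 can meet the first condition alone. We would then believe that the lectin ignores the underlying sugar, and the sensor could undercount α2,6 glycans.

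Coverage therefore remains unknown. A galactose that is silent even at its linkage proton, H3, can form about 30% of the interface and be necessary for detectable binding. Test 3′-sialyllactose, 6′-sialyllactose and α-methyl sialoside separately, at 2 mM with 40 µM lectin. Binding by the first alone suggests a linkage-specific lectin, unsuitable for this sensor. Binding by all three shows that sialic acid suffices, in which case measure their affinities before calibrating.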